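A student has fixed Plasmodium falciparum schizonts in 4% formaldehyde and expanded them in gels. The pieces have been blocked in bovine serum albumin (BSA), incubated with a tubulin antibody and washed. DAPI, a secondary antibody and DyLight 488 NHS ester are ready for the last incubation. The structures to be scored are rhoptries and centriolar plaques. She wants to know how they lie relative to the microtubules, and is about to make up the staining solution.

Start from how the signal forms. NHS esters react with amines, and proteins supply many amines. In plain PBS, brightness therefore broadly follows protein density.

That pattern falls short when membrane outlines are needed, which calls for 3% BSA in the dye solution. Her targets, however, are rhoptries and centriolar plaques. Both are protein-dense, so density provides exactly the contrast she needs. Earlier blocking does not change this pattern.

She should therefore stain as usual, with 10 µg/mL dye in plain PBS for 2.5 hours, then wash, re-expand and image.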